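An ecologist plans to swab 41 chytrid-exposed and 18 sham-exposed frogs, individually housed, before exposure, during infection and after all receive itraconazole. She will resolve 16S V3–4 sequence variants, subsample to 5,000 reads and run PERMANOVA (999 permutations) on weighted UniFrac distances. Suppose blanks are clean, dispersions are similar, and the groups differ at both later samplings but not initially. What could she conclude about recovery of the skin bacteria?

If her conclusion proved wrong despite clean blanks and similar dispersions, where could the error have entered? One candidate is the metric. Weighted UniFrac emphasises abundant lineages and discounts swaps among close relatives, so it can miss changes. That would mainly undermine a claim of recovery based on finding no difference. Here she finds one, with the same metric that showed none at baseline. Another metric might change the effect size, but would not erase that shift. Likewise, 5,000 reads is ample for the abundant taxa driving it.

The other step those controls cannot see is whether treatment worked. If many exposed frogs stayed infected, the final difference could reflect continuing infection. Itraconazole is generally effective, so this is unlikely, although she needs fungal qPCR on the final swabs to say explicitly that infection was cleared. The drug's own effects are shared by both groups.

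She can conclude that exposure altered the skin bacterial community, and that it had not returned to the state of the treated sham controls by the final sampling. This concerns relative abundances over that period. It does not establish permanent change or lost function, and partial recovery remains possible, which she can assess by comparing the separation between groups at the two later samplings.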